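In a resting smooth muscle cell, calcium-activated potassium channels are almost always shut. A hormone that inhibits them therefore seems ineffective, especially as it also raises calcium, which opens them. Drive them first with sustained high calcium and the inhibition appears. What I take from this reading is that an influence can stay invisible until conditions give it work to do.

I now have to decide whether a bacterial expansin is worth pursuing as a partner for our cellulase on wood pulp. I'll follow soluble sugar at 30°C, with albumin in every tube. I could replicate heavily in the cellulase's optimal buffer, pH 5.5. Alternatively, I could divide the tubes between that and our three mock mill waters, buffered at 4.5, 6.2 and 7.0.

The first route draws a broad conclusion from the setting where help is perhaps least needed. That buffer would be my resting cell, and I could underrate the expansin. Unlike the channels, though, my enzyme may need handicapping. Expansin enhancement can disappear at an enzyme's own optimum: EXLX1 aids the cellulose-grafting enzyme HTG best at pH 4.5, moderately at 6–6.8 and negligibly at its optimum of 5.5. Whether our cellulase follows suit needs checking.

I'll take the second route, matching the salts so that pH is the variable. Each value gets triplicates with and without expansin, plus inactivated-enzyme blanks. I'll measure pH with the proteins added, sample while release is linear, and record absolute gains beside the ratios, which slow baselines exaggerate.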